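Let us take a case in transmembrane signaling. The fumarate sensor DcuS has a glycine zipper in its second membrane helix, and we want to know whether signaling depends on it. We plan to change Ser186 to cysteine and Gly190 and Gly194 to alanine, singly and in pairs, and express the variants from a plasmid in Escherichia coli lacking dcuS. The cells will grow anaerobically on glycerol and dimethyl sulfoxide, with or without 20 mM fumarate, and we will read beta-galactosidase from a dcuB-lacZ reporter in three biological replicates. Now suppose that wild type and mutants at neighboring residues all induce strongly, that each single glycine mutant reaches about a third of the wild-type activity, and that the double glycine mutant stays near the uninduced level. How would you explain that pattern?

I start with the protein, which must be made, inserted into the membrane and kept there. Could the glycine variants be degraded or left uninserted, so that scarcity mimics defective signaling? Explaining a nearly silent double mutant that way would require a severe loss, especially as plasmid expression usually supplies more sensor than the chromosome does. Alanine adds only a methyl group and generally favors both helix formation and membrane insertion, and neighboring substitutions are tolerated. I therefore think depletion unlikely, although a membrane-fraction immunoblot would check it directly.

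Next, fumarate binds the periplasmic domain, the signal crosses the membrane, and the kinase passes phosphate to DcuR, which drives lacZ. Could the output be lost through poor growth or altered fumarate use? Glycerol and dimethyl sulfoxide support respiration without DcuS, and all strains share the same downstream machinery, so that hardly explains a defect specific to two residues.

That leaves the membrane crossing. Gly190 and Gly194 lie four residues apart, on the same helical face, where their lack of side chains lets helices pack closely. One added methyl group would weaken that contact, and two would weaken it further. Independent effects would leave roughly a third of a third, about a tenth of wild-type activity, which could well be near baseline.

I read the pattern as showing that signaling depends on the glycine zipper, with both glycines contributing, most likely by stabilizing the active packing of the second helices in the DcuS dimer. The reporter alone does not distinguish weaker helix association from impaired switching within an intact dimer.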